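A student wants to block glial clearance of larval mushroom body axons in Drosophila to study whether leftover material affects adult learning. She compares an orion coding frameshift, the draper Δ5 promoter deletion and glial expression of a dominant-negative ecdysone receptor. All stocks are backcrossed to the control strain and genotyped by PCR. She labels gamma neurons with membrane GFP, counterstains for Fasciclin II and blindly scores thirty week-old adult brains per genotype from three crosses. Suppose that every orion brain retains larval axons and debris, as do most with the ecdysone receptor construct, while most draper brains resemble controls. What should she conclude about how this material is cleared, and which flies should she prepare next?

The tempting reading is that Orion and glial ecdysone signalling drive clearance through a route that does not need Draper. The first part is reasonably supported, but the second rests on comparing different kinds of genetic damage. A coding frameshift will usually destroy the protein, whereas a promoter deletion can leave coding sequence available for expression from another start site. PCR confirms that the deletion is present without showing that Draper is absent from the glia surrounding the pupal gamma lobes. Even modest residual expression might finish the job by a week of adulthood.

Several other explanations are less persuasive. Backcrossing makes background modifiers unlikely, apart from tightly linked ones, and blind scoring of thirty brains from three crosses should detect any common persistent defect. The retained material in the other two genotypes shows that the labelling can reveal leftovers. Incomplete penetrance with the dominant-negative receptor is unsurprising for a construct that depends on driver strength and timing.

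The age of the flies matters more. Clearance could be delayed in draper animals and then completed by another engulfment pathway, so normal adult brains would not exclude a role during metamorphosis. That possibility and residual Draper both fit the result, and it is uncertain which applies. Examining younger Δ5 animals might reveal a delay, but would not show whether completely removing Draper leaves material behind for good, which is what matters for a learning experiment.

She should conclude that Orion is needed for normal removal and that glial ecdysone signalling contributes, while leaving Draper's role open. The next flies should carry a draper coding null that disrupts all isoforms, backcrossed and scored at one week beside Δ5, orion and controls, with Draper staining in early pupal brains to check for remaining protein. Persistent material in the null alone among the draper alleles would suggest that Δ5 retains function, while clean brains without detectable Draper would support another clearance route. Meanwhile, orion remains her most dependable source of adults with leftover axons.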